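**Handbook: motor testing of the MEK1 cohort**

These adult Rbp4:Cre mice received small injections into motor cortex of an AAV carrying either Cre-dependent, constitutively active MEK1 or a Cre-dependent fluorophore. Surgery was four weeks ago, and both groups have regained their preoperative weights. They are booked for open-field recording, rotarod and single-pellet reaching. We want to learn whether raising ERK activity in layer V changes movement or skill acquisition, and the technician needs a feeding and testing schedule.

The MEK1 construct reached these mice by local cortical injection, so its expression is confined to Cre-positive cells in the brain. Trouble arises when the allele is inherited. Rbp4:Cre then activates it in the liver too, producing animals with enlarged livers that can die under mild rationing and may move less for systemic reasons. Here the liver has effectively no construct for Cre to act on, so follow the ordinary schedule.

1. **Run the open field and rotarod first.** Keep chow freely available at this stage, since hunger alters activity. Have the tester work blind to the vector.
2. **Record free-feeding weights on three days.** Their average gives a stable reference for restriction.
3. **Begin standard mild restriction.** Give a measured daily ration under the approved animal protocol, keeping each mouse at or above 90% of its reference weight. This provides steady motivation.
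4. **Weigh and inspect daily.** As with any restricted cohort, add food when weight approaches the limit and refer sick animals to the veterinarian.
5. **Introduce the pellets, habituate and shape.** Familiarity with the reward and chamber keeps hesitation from being mistaken for poor skill. Note each animal's preferred paw.
6. **Train both groups in sessions of the usual length.** Score successes divided by attempts, compare participation, and confirm that the fluorophore group improves. These checks separate accuracy from willingness to work.
7. **Verify expression in brain sections.** Missed injections weaken an effect, so apply placement criteria chosen before unblinding.
8. **Interpret group differences as effects of the cortical manipulation.** The control vector accounts for surgery and viral exposure. With targeting confirmed, a reliable change in distance or retrieval can be attributed to MEK1 activation in the transduced layer V neurons.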